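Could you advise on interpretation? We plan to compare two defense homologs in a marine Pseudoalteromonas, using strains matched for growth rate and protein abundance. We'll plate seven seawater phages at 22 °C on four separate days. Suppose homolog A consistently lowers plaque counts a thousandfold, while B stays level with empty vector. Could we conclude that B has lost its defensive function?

Most reviewers would ask whether B is poorly expressed, but your matched protein levels answer that.

My concern is that you would be declaring a process untouched because its final outcome still occurs. When an outcome has a wide safety margin, much can change underneath it. Hybrid male fruit flies can go on rejecting another species' females entirely even after an added chromosome segment has altered their preference, probably because the remaining cues are enough. The change shows when they are offered an intermediate mate.

Your equivalent of that unvarying rejection is the appearance of a plaque. B could sharply reduce the progeny from each infection and probably leave enough to clear a spot. You would then report an evolutionary loss that never happened. This is only a suspicion for your organism, since the evidence comes from one enteric defense family.

You could say that A protects and that B gives no reduction in plating efficiency. Plates can understate defense on all four days alike, whereas liquid growth can reveal more protection. Infect both strains and the control with each phage at 0.001 to 0.01 per cell. Use a pilot to find when the control has amplified at least a hundredfold and is still climbing. Titer cell-free samples on a defense-free host, in three biological replicates. If B reproducibly lowers the yield, it still defends under those conditions.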